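Repeated protease harvesting is meant to collect crop after crop of cells from one piece of heart tissue. In serum-free medium, later crops can collapse, probably because the enzyme also removes the fibronectin that emerging cells need to grip the dish. The tissue looks spent although it is still releasing cells.

I also read about lifting macrophages with Accutase. Long, warm digestion dims their surface marker CD11b, probably by cutting it, so the cells seem to carry less than they did. In both cases, collecting the material takes something away, and the biology gets the blame.

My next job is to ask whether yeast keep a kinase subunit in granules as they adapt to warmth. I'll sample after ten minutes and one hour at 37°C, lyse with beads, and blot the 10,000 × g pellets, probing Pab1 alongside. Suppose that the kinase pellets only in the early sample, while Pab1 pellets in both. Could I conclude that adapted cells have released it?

Lysis and spinning are my harvest, and the kinase's hold on the granule is as exposed to them as the coating or CD11b is to enzyme. If that hold merely loosens with time, I would report a release that happened in my tube. I can't replace what is lost, as one recoats a dish, so I must secure it beforehand.

Mild-heat foci can lose a protein during native fractionation while Pab1 stays put, probably through weaker binding, so my supposed result wouldn't settle anything. At each time, and for unstressed cells, I'll hold half the culture in 1% formaldehyde in ice water for an hour, quench with 0.1 M glycine, and then lyse. This rescue is little tested, so I'll also count foci and check that Pyk1 remains soluble. Late foci, with enrichment over the unstressed control only after fixation, would suggest that the kinase is still there but weakly attached.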